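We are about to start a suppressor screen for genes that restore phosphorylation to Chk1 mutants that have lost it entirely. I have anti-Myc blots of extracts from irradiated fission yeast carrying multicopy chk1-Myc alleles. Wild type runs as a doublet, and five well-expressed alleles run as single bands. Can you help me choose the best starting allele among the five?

First establish which alleles lack detectable phosphorylation, or you may screen to restore something that was never absent. The wild-type doublet does not show that a weaker response would be visible. Immunoprecipitate each allele from 10 mg of protein, before and after irradiation, and probe parallel blots for phospho-S345 and Myc. Drop any allele with a reproducible induced phospho-band, however weak. Choose among those with no band and recovery comparable to wild type, provided wild type responds and S345A and vector lanes lack phospho-signal. Repeat poorly recovered samples, and limit your conclusion to S345.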